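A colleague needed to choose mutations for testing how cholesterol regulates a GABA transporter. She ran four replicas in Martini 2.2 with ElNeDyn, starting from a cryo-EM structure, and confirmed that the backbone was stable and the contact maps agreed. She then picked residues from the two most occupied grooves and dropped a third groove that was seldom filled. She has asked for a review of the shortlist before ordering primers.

These contact maps record cholesterol visiting whatever surface the model presents. Because the network ties together only backbone beads, an aromatic that belongs against the core can turn outward in every replica. That could have blocked the discarded groove or created contacts in a favored one, so the primers should wait.

For each bulky residue around all three grooves, she should track the distance x from its outermost bead to a core backbone bead and compare it with x₀ in the bead-mapped cryo-EM structure. A lasting outward turn counts as artificial if experimental structures and atomistic simulations consistently show the residue inward.

She should then compare occupancy in native and flipped frames. If an artificial flip matters, or native frames are too few to judge, she should restart from the inward orientation with V = ½k(x − x₀)² on that residue through equilibration and production. A starting k is RT/σ², with σ the atomistic standard deviation.

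After confirming that the orientation is restored and distant sites barely change, she can rerank. If every lining was intact, her shortlist stands.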